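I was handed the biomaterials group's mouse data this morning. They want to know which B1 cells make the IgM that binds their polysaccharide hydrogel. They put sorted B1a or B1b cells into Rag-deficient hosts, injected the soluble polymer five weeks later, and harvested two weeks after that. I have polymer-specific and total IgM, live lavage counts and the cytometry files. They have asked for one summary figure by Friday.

My first thought is two bars, one per graft, but those labels are seven weeks old. A B1a graft can turn into a mixture, either by losing CD5 or because stray B1b cells outgrow it, while a B1b graft tends to stay as it was. I could draw equal bars even if CD5-negative cells made nearly all the antibody. Expressing titers per B cell would have the same blind spot.

What I need most is two counts for each host, next to its own serum values. I'll join the files by mouse ID and gate on CD19-positive, IgM-high, IgD-low, CD43-positive, CD23-negative cells. CD5 comes afterward, with the cutoff taken from their staining control and intact wild-type sample. Each count is then live lavage cells × that subset's fraction of live cells.

I'll plot those by graft before touching the titers. The case for drift rests on little data, other labs don't consistently see it, and I have to find out whether it happened here. If the grafts held their phenotype, two bars will do. Total IgM will tell me whether reconstitution worked.

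If they are mixed, the figure becomes two panels, showing polymer-specific IgM against B1a count and against B1b count, with symbols for graft. I'll add Spearman correlations and look within each graft, because two separated clusters can fake a trend. I'll try total B1 count too, since an equally good fit would suggest plain engraftment.

With enough hosts, and counts that aren't tightly correlated, I can fit log(specific IgM) = a + b × log(B1a + 1) + c × log(B1b + 1) and compare b with c. Failing that, I'll stay descriptive.

I should also ask for splenic antibody-secreting cell counts and hosts that never received polymer, as responders migrate and may shed their CD5 phenotype. Without congenic or allotype-marked donors, my caption can speak only of phenotype at harvest.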